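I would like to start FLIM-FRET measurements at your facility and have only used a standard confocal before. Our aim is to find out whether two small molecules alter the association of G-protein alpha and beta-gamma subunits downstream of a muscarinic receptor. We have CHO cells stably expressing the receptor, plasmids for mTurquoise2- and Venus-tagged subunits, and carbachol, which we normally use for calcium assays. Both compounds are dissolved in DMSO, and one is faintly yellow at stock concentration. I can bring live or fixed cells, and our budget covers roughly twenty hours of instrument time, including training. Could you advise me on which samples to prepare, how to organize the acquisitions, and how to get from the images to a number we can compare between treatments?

Bring live cells in glass-bottom dishes so that we can measure each cell before and after carbachol. Transfect 24 to 48 hours ahead, preparing donor-only cells, the full tagged heterotrimer and untransfected cells. Ideally, add an mTurquoise2-Venus fusion as a positive control and donor with unrelated membrane-targeted Venus as a negative. Use phenol red-free HEPES medium and matched DMSO, preferably 0.1% or less.

Allow four hours for training, four for controls and three four-hour sessions on independent transfections. Test both compounds on donor-only and untransfected cells first, since the yellow one especially could fluoresce and mimic a FRET change.

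Start with roughly 440 nm excitation at 20 to 40 MHz, collecting 460 to 500 nm for 30 to 60 seconds at low power. After compound or vehicle pretreatment, image 10 to 15 cells per condition per session, then repeat in 100 µM carbachol. Choose similar expression levels, checking Venus without bleaching it.

Pool each cell's membrane pixels, aiming for at least 10,000 photons, and fit the decay using the instrument response. FRET efficiency is one minus the ratio of the amplitude-weighted lifetime to the donor-only lifetime (about 4 ns). Activation usually lengthens the lifetime as the subunits separate or rearrange, so confirm this in vehicle first. A compound that blocks that step may leave resting FRET unchanged yet give more FRET than vehicle after carbachol. Compare baseline efficiency and the carbachol-induced change, using transfections as replicates. For kinetics over seconds, ratiometric imaging is the better choice.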